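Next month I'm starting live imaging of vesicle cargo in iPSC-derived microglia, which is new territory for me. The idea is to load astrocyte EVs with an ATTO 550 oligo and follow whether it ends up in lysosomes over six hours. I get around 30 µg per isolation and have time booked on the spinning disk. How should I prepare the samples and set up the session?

Start with a pilot to check that you can see the cargo, since microglia are autofluorescent and loading is often inefficient. Load about 20 µg of EVs, keeping the rest for controls. A cholesterol-tagged oligo incubated for an hour at 37 °C is simplest, though it sits mainly on the surface. Use gentle sonication if the oligo must stay unconjugated. Microglia take up free oligo, so remove it on a small size-exclusion column. Avoid ultracentrifugation, which can lose most of a prep this small, and check recovery by comparing fluorescence on EV capture beads before and after cleanup.

Plate microglia in coated, glass-bottom eight-well chambers two or three days ahead, and try 1 and 3 µg per well. Include untreated cells, unloaded EVs and oligo processed without EVs.

Label lysosomes with Alexa Fluor 647 dextran, using about 50 µg/mL overnight and a chase of at least four hours. LysoTracker Deep Red at 25 to 50 nM is quicker, but less dependable over six hours.

Equilibrate the stage for an hour at 37 °C with CO2 and humidity. Use phenol red-free medium, a 60× objective and focus lock. Take a baseline, pulse with EVs for 30 to 60 minutes, wash, then collect short stacks every 10 to 15 minutes at low power, exciting sequentially at 561 and 640 nm. Microglia wander, so choose several fields per well.

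Measure the fraction of cargo signal inside lysosomes per cell, remembering that dye can outlast the oligo. Fix afterwards and confirm with LAMP1.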